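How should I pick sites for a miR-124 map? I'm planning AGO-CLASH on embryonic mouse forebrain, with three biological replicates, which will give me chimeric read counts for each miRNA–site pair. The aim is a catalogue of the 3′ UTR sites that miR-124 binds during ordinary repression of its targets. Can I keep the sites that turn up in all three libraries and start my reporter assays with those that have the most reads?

Yes, that suits your purpose.

Counts become a concern when you are hunting for the rare sites that trigger destruction of the miRNA itself. Among conserved, well-paired sites from mouse embryos, they have been poor predictors of which do so in fibroblasts. Labs differ on that finding, so anyone doing such a search should check where known triggers rank in their own libraries.

Your catalogue is of ordinary binding, and chimeras that recur in independent samples are useful evidence of exactly that. Borrowing the strict 3′ pairing filters used for triggers would throw out real targets, many of which pair through little more than the seed.

Collapse PCR duplicates, normalize for library depth, and keep the sites supported in all three replicates. Annotate their seed matches so that you can design a mutant control for each reporter. The reporters will then tell you how much repression accompanies the binding. Go ahead and clone your best-supported sites first.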